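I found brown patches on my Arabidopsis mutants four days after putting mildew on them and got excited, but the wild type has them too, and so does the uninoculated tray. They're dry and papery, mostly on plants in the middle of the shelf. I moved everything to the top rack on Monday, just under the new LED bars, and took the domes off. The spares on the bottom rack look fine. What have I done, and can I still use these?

You have most likely scorched them. The uninoculated tray rules out the mildew, and the middle of the shelf is where light from the bars overlaps most. Taking the domes off at the same time probably made it worse, because soft leaves grown in humid air dry quickly. Heat or dry compost on the top rack may have contributed too.

Move them back down today and water from below if the pots feel light. Then compare light and temperature at leaf height in the middle and at the edge of both racks, after the lamps have been on for a few hours. Aim for about 100 to 150 µmol per square metre per second and 20 to 22 °C. If the light is high, dim or raise the bars, and if it is just hot, improve the ventilation. If both are normal, suspect the humidity drop or a fan blowing across the trays. The patches won't recover, but new growth should be clean within a week.

I wouldn't use this batch for disease scores, cell death staining or gene expression, since stress alters defence even in leaves that look healthy. Plants with green centres should still be fine for seed, and the infected leaves will do for staining practice.

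Repeat with the spares, provided they are free of mildew, and sow a backup now. Keep them on the bottom rack, mix the genotypes within trays, and include uninoculated plants of each, protected from stray spores. Powdery mildew does well uncovered at around 60 to 70% humidity, whereas downy mildew needs about 16 to 18 °C and sealed domes for infection and sporulation. If you need the top rack, try a few plants there for a week first, opening the domes gradually over two or three days.

Your mutant could still have a phenotype. Look for lesions confined to inoculated plants, with trypan blue showing dead cells at the infection sites.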